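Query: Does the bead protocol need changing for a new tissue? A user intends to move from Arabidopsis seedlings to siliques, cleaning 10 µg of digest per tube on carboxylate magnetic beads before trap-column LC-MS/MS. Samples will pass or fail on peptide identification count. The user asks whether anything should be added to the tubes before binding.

The input is 10 µg per tube, and at that level ordinary SP2 bead clean-up is sufficient for identification counts. Trouble arises with nanogram digests, such as 10 or 250 ng, where the plain procedure loses identifications and adding 0.01–0.1% mixed-length polyethylene glycol beforehand more than restores them. At this user's input, the additive improves only signal, which is not part of the pass criterion. Add nothing extra, and process the silique digests with the existing binding, washing and elution steps.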